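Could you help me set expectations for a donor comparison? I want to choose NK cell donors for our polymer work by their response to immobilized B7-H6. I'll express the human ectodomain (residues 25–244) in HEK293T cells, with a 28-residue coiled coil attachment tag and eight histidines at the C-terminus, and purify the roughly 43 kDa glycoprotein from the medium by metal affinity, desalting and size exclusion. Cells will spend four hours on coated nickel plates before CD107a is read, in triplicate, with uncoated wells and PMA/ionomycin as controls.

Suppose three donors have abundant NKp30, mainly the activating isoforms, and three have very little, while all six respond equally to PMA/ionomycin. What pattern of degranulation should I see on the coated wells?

Plate-bound stimulation was largely worked out with agonist antibodies, often on cytokine-activated NK cells. It relies on a ligand that stays attached, faces outward and clusters its receptor, and on cells ready to respond to that receptor alone.

B7-H6 binds NKp30 much more weakly than a good antibody does, so poor presentation could matter more. Your construct suits the format, though. NKp30 binds the N-terminal IgV domain, while your tags sit where the membrane would be, so nickel capture should give roughly the natural orientation. HEK293T cells provide the disulfides and glycosylation, and a dense coat supplies avidity. Medium components can displace some His-tagged protein, but much of the coat would have to go early to erase the response, which is unlikely when signalling begins within minutes of contact.

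The cells' activation state is the other consideration. Freshly isolated, resting NK cells respond less to a single activating receptor than cells primed with IL-2 or IL-15. PMA/ionomycin bypasses the receptor, so equal responses show comparable degranulation capacity without establishing equal priming. Resting cells could make your differences modest, but there is no reason for that to reverse the ranking. Your high expressers also carry mainly activating isoforms, which removes the main reason that abundant NKp30 might signal poorly.

You should therefore see the three NKp30-rich donors degranulate clearly above their uncoated wells, while the three low expressers stay at or slightly above background. Expect only a subset of cells to become CD107a-positive, generally fewer than with PMA/ionomycin, with some spread among the good donors and larger responses if the cells are primed. Rank donors by the coated-minus-uncoated difference, using the same resting or priming conditions planned for the polymer work, and the three NKp30-rich donors should be the ones you choose.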